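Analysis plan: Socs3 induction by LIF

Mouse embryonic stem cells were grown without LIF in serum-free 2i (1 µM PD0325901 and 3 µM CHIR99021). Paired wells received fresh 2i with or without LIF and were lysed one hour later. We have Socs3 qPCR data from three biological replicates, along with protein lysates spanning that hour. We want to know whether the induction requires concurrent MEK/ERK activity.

These data arise from transcription between feeding and lysis, so their interpretation depends on ERK activity during that interval. Fresh 2i keeps phosphorylated ERK (pERK) undetectable for about four hours. From roughly eight hours, CHIR99021 brings it back despite the MEK inhibitor. Slow responses such as Nanog autorepression can therefore persist in 2i while requiring ERK, and they need testing with PD0325901 alone in serum/LIF.

Our cells were lysed at one hour, well before that rebound. We will analyse the 2i cultures as MEK-inhibited in the usual way.

1. We will subtract the reference gene Ct from the Socs3 Ct to obtain ΔCt.
2. For each pair, we will calculate log2 induction as ΔCt without LIF minus ΔCt with LIF.
3. We will report the mean and its 95% confidence interval across replicates.

Reports of pERK behaviour in 2i differ between laboratories, so we will confirm suppression by blotting our lysates for pERK and total ERK. Clear induction under that suppression will mean that the response does not require concurrent MEK/ERK activity. No additional media are needed.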